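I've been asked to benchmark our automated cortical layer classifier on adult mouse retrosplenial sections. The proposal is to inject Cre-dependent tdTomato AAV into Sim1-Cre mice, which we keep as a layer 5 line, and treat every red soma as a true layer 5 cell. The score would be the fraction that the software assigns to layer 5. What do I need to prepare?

I must first establish where the red cells sit, independently of both the line and the software. Cre lines can label other layers outside the area where they were characterized. In medial prefrontal cortex, the "layer 6" line Ntsr1-Cre gives layer 5a in some hands and mainly layer 6 in others. Whether that reflects the gene or the transgene, a similar shift here would make me penalize correct classifications. It doesn't tell me what Sim1-Cre will do in retrosplenial cortex, so I have to look.

I'll confirm the founder and inject three mice across the retrosplenial layers, adding motor cortex for comparison. I'll immunostain tdTomato so that faint somata are included, and draw boundaries using calbindin, Ctip2, FoxP2 and the local cytoarchitecture, blind to the classifier. Then I'll count cells by layer and survey their axonal targets, repeating any injection with under about 100 cells before ruling out a projection.

I'll score the classifier against those stained boundaries, and count a red cell as layer 5 only when it lies within them.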